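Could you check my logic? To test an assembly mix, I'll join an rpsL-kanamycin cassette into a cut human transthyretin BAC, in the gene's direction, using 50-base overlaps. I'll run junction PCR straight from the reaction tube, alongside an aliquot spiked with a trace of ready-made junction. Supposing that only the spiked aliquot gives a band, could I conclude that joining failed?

Most people would worry about the mix inhibiting PCR, but a band from your spiked aliquot rules that out.

Your design does resemble a troublesome one, in which a temporary insert's direction decides whether a construct can be recovered. At transthyretin, this cassette gives no stable BAC intermediate when it follows the gene, although it works reversed. The cause is unknown, but the problem concerns recovering and maintaining clones in E. coli, so it needs cells.

Your DNA goes from one tube to another without ever entering a cell. Keep the orientation you have, run the PCR as planned, and read a missing band in the usual way: the reaction made no detectable amount of that junction.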